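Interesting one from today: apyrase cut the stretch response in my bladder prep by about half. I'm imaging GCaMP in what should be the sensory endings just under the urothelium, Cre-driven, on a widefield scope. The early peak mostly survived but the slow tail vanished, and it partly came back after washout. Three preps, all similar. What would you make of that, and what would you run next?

It looks like two components: direct mechanotransduction in the endings gives the early peak, and released ATP, probably urothelial, sustains the tail. Three similar preps with partial recovery argue against simple rundown. The peak isn't proven independent of ATP, though, since apyrase may miss fast, local release.

I'd next block P2X3 and P2X2/3 with AF-353, about 1 µM for 20 minutes. Give three identical stretches five to ten minutes apart at baseline, in drug and after washout, and score peak amplitude and tail area separately. Losing the tail again would support ATP acting on the afferents. Confirm the block with alpha,beta-methylene ATP at the very end, because it desensitises the receptors. If the tail survives, try PPADS at 30 to 100 µM for broader P2 coverage.

Run heat-inactivated apyrase too, since enzyme preparations carry salts and contaminants. If only active apyrase works and the antagonists don't, consider inhibition by adenosine from ATP breakdown, and repeat it with adenosine deaminase.

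Widefield leaves two things to check. The early peak could be movement, so see whether it persists with 405 nm excitation. The tail could be out-of-focus urothelium or muscle, so section a bladder to see what your Cre labels. Record pressure or tension throughout, because ATP also contracts the detrusor, and apyrase might be changing the stimulus itself.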